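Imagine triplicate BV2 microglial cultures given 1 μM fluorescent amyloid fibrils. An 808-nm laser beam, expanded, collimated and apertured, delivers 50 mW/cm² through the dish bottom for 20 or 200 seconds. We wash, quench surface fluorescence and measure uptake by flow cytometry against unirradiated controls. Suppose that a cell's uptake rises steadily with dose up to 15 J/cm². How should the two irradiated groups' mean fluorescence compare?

I start with a cell attached to the dish bottom, with fibrils settling around it. The light reaches it before crossing the medium, delivering 1 J/cm² in 20 seconds or 10 J/cm² in 200 seconds, less a small reflection loss. Both doses lie within the range where its uptake rises.

Would its position matter? A raw laser spot could overdose central cells while barely lighting those at the edge. This beam is expanded, collimated and apertured, however, so it should be reasonably even. A cell would need over 1.5 times the stated intensity just to pass 15 J/cm², and many would have to go well beyond that to reverse the result. That is unlikely, and each position still receives ten times more light in the longer exposure.

Would the cell warm up? Water absorbs weakly at 808 nm, so I roughly estimate a rise of well under a degree. Three extra minutes on the illuminator should likewise disturb it little under comparable handling.

Afterwards, the cell carries its ingested fibrils through washing and harvesting. Fibrils are degraded slowly relative to those steps, and quenching removes the signal from material stuck outside, so the cytometer should still report what it took up.

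I expect the 200-second group to have higher mean fluorescence than the 20-second group, with both above the unirradiated controls, although the 20-second increase may be small. The difference need not be tenfold, because the cells already take up fibrils without light and a steady rise need not be proportional.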